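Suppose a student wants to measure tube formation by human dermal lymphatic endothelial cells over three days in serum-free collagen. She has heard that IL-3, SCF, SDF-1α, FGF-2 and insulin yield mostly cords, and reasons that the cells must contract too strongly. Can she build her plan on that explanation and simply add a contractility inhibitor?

She should add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin to those factors from the first feed.

1. Is her explanation established? No. The drugs may oppose contractility and regression signaling, but they might instead directly support lumen formation or survival.

2. What can she rely on? The factors alone give mostly cords that apparently break up, whereas adding all four drugs gives branched, hollow networks within two to three days.

3. Must she settle the mechanism first? No. The combination works either way, so she should use it whole.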